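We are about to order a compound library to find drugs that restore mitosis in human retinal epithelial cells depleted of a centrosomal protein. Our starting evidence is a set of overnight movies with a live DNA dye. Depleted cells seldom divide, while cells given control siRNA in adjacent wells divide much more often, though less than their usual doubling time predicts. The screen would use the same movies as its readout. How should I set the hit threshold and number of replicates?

Both depend on how much of a defect there is to rescue, so hold the order for one pilot. Depletion might lower the cells' tolerance of repeated illumination, which adjacent control wells cannot correct for. Your slow controls suggest that conditions are already stressful. You could end up selecting compounds that merely protect against light.

Plate depleted and control cells in duplicate, with dye in every well. Film one plate and leave its twin in the incubator. Fix them together and count nuclei relative to a plate fixed at the start. Repeat with independent transfections.

Compute the control-minus-depleted difference in population doublings for each condition. If a useful difference survives in the incubator, build the screen on that endpoint. You might define a hit as recovering half of it. Calling that recovery d and the standard deviation between replicates s, about 16s²/d² replicates per group gives 80% power at a two-sided 5% level, before allowing for multiple testing.

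If the unfilmed difference is confidently negligible, shelve the screen and investigate the imaging conditions. If its interval is wide, extend the pilot.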